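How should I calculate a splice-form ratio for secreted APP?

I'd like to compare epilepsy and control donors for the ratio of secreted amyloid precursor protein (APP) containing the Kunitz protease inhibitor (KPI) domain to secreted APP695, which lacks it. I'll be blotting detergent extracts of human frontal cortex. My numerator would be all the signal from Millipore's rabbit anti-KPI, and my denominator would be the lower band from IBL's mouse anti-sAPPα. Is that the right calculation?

An anti-KPI lane gets its signal from more than one source. In human frontal cortex detergent extracts, Millipore's antibody gives a band near 120 kDa that aligns with cleaved APP (sAPPα and sAPPβ), plus an unidentified band near 100 kDa. Full-length APP can also carry KPI and runs close to the upper band. Your numerator would therefore include an unknown protein and would not be specific for cleaved APP.

Sort out the numerator before dividing.

1. Load 30 μg from one or two extracts per lane of a 7.5% SDS gel. Detect anti-KPI (1:500) and anti-sAPPα (1:100) in different fluorescence channels. Probe neighboring lanes separately with IBL anti-sAPPβ (1:100), as it is also raised in rabbit.

2. Look for KPI signal matching the upper band of either IBL antibody. Use both, because the α and β forms can run differently. Ignore their lower bands for this purpose, since those come from APP695.

3. Name the matching signal pooled APP-KPI and measure any other band separately. Whether that band would shift an epilepsy comparison is an open question, so calculate with and without it, and show both if the conclusions differ.

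4. Probe another lane for APP's intracellular C-terminus, which cleaved forms lack. If the upper band stains, switch to the cleavage-specific antibodies. If it stays blank while a full-length positive control works, treat it as mostly cleaved.

5. Remember that cleavage does not demonstrate release from cells. To enrich secreted material, the first thing to try is a detergent-free, high-speed supernatant, with the C-terminal probe repeated.

For your ratio, the IBL antibodies offer a more direct route, because they don't detect the extra band and their upper bands represent the KPI-containing forms. Divide the upper band by the lower band within each antibody, and report the results as splice-form ratios of tissue sAPPα and sAPPβ.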